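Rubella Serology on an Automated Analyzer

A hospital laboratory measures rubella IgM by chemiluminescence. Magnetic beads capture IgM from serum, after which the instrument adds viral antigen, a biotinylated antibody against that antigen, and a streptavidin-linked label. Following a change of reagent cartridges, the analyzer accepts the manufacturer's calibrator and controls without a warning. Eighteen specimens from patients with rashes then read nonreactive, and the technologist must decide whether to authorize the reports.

An analyzer's acceptance covers only the reactions its controls undergo. If the calibrator and positive control consist of biotinylated IgM, they link bead to label directly. They produce normal light output even when defective antigen or detection antibody leaves every positive specimen dark. Beads share this weakness with ELISA wells.

Before authorizing the reports, test the specimens together with a negative serum and an independently confirmed, low-positive rubella IgM serum, using the same cartridges. A low positive is preferred because a strong one may remain reactive despite considerable deterioration. If it is nonreactive, reject the batch, notify the manufacturer, and retest with a working lot or another validated assay.

Include both sera in every subsequent run. Plot the positive serum's signal and signal-to-cutoff ratio, with limits at the mean plus or minus three standard deviations from good runs. Screen incoming lots with 8 to 10 known sera covering negative, weak and strong results. How widely surrogate controls are used is unknown, so ask the supplier what the vials contain.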